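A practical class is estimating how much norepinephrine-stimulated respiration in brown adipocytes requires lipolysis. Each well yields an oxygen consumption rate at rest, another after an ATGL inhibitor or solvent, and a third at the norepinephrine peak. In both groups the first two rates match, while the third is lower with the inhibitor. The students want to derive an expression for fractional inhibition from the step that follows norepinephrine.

The matching first and second rates settle the choice of baseline. Call the three rates B, D and P. An inhibitor shifts resting respiration by s = D − B, so the agonist step is

P − D = (P − B) − s.

A positive s, which thapsigargin can produce, shortens this step even when the peak is unaffected, mimicking inhibition. Here s is zero in both groups, and therefore P − D = P − B. The students can use the ordinary expression with their group means:

Fractional inhibition = 1 − (P − D)inhibitor / (P − D)solvent.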